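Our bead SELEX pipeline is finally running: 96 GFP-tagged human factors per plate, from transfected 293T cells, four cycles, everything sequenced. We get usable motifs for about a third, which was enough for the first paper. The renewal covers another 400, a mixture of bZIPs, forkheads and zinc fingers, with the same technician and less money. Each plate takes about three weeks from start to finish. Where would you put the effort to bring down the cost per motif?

I'd put the effort into raising the success rate, especially by choosing constructs better and making the zinc fingers in wheat germ extract. Four hundred factors is only about five plates before repeats, and two thirds of your cloning and transfection currently buys nothing. Going from a third to a half would cut the cost per motif by a third.

1. Spend a few days sorting your existing failures by family, GFP signal and enrichment. Dim wells need better expression, whereas bright failures need a different protein source, constructs, partners or conditions. Reanalyse those reads for long or gapped motifs too, since any you recover are free.
2. Trim the list using CIS-BP and JASPAR. Where the grant allows, defer factors with good motifs and test one representative of nearly identical binding domains. This should save most among the forkheads and bZIPs.
3. Group plates by family. Use the binding domain plus about 20 flanking residues for forkheads, and co-express partners for bZIPs that homodimerise poorly, such as FOS with JUN. Give zinc fingers their complete arrays, 50 µM zinc, no EDTA and ideally a 40-base random region. C2H2 arrays may yield motifs two or three times as often from wheat germ as from 293T lysate, which could repay the extract (5 µl per selection per cycle) and cloning into an SP6 eGFP vector. The gain is less certain for other families, so keep those in 293T. Pilot these changes on about 24 previous failures, with matched zinc-finger constructs from both sources, before recloning widely.
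4. Read fluorescence before selection, but only to drop failed expression, since brightness says little about binding. Freeze the expressed preparations and rearray them into full plates, with a positive control and GFP alone.
5. Sequence the input and cycle four first, at a few hundred thousand reads per well. Keep earlier cycles frozen and sequence them only for promising or overselected wells. Subsample your old data to confirm the depth you need.
6. Stagger the plates so that one is being transfected while another is in selection or sequencing, because salary is probably your largest cost.

Allow each failure one retry with something changed, such as wheat germ expression for dim proteins or 293T lysate for zinc fingers that fail in wheat germ. Send only the most valuable remaining zinc fingers to ChIP-seq. I wouldn't buy automation or change selection platform for so few plates.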